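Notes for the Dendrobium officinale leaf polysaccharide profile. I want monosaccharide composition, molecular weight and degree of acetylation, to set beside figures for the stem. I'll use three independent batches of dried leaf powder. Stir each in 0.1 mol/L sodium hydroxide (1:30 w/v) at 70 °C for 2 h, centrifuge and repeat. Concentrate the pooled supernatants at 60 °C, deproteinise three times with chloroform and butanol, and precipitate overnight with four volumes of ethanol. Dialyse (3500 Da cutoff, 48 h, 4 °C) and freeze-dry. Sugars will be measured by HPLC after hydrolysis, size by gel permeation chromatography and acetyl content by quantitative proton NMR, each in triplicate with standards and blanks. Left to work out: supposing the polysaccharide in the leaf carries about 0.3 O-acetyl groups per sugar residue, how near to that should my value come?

Suppose the three batches agree, the standards read correctly and the blanks are clean, yet the acetyl value is wrong. Those controls validate the measurement of the freeze-dried material, but cannot reveal a change made to every sample beforehand. Working backwards, dialysis, ethanol precipitation and deproteinisation should leave acetyl esters largely intact. The remaining suspect is the extraction.

O-acetyl groups are readily saponified. In 0.1 mol/L sodium hydroxide, near pH 13, they are lost on a timescale of minutes at 70 °C, whereas each extraction lasts two hours and is followed by warm concentration. Survival would require the leaf to neutralise nearly all the alkali. Each extraction supplies 3 mmol of hydroxide per gram of powder, against roughly 0.35 mmol of acetyl if the leaf is 20% polysaccharide. Other acids and esters consume some, but are unlikely to exhaust it. The released acetate is then removed by precipitation and dialysis, so NMR would show neither the esters nor evidence of their loss.

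Alkaline peeling and chain cleavage could also alter molecular weight, and alkali extracts additional wall hemicelluloses, shifting the sugar ratios. These effects are less predictable, but weaken comparison with water-extracted stem material.

The measured value should therefore be near zero, probably below roughly 0.03 groups per residue, rather than 0.3, falsely suggesting that the leaf polysaccharide is unacetylated. Leaf and stem should instead be extracted identically in hot water at about pH 6–7. Carrying a glucomannan of known acetylation through the whole procedure would confirm that the esters survive.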